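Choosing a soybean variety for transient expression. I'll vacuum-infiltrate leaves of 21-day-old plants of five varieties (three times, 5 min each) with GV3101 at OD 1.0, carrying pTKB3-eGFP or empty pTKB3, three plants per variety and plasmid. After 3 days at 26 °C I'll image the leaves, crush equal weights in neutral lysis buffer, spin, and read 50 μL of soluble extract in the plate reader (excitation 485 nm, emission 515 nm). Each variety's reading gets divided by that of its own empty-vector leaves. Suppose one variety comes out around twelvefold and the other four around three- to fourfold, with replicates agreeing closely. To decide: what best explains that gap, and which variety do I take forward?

At 485/515 nm the reader detects eGFP plus some background from leaf compounds, including those induced by wounding. Could that background create the gap? Each variety's empty-vector leaves share its chemistry, bacteria and vacuum damage, so these raise the control too. For equal GFP to give twelvefold against three- to fourfold, one variety would need roughly four to five times less background than all the others. That is unlikely for same-age leaves at equal weight, and would be obvious in the raw readings and images.

The best explanation is greater eGFP accumulation, probably through better infiltration or T-DNA transfer. I'll take the twelvefold variety forward.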